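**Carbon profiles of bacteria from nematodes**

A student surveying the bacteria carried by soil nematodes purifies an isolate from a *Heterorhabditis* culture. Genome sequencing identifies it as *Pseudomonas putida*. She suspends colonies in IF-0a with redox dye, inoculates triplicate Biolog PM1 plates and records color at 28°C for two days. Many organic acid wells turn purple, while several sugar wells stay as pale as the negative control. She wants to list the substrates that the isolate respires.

Pale wells call for caution when the organism is *Photorhabdus*. IF-0a reportedly inhibits that genus, and the strains examined could not use inorganic nitrogen. Its plates are therefore run in ammonium-free M9, with a little Casamino Acids for carbon tests or mannose for nitrogen tests.

This isolate shares that habitat, but it is a *Pseudomonas* and respires readily in the standard fluid. The student should keep her plates and score them normally. She lists each substrate whose replicate curves consistently exceed the negative control, and records the pale sugars as negative under these conditions.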